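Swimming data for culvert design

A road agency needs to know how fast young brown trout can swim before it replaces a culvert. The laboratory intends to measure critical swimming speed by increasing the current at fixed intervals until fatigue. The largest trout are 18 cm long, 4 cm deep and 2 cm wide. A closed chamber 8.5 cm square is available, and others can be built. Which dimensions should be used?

Measured swimming speed depends on how much of the chamber's cross-section the fish occupies. Near 9%, as here, it can be a fifth to a quarter low despite ample tail clearance, and the standard blocking correction restores little.

Calculate the largest fish's area as A = π × depth × width / 4, then make the side √(A/0.02). These trout need 18 cm, with four body lengths between screens. If resources are limited, keep occupancy below 5%. That ceiling is precautionary and rests on one species, so check smaller chambers against one near 2%, using size-matched trout.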